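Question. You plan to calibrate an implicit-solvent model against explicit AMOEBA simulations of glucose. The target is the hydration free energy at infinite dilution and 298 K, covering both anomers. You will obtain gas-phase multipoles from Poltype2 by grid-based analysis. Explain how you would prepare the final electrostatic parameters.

Model answer. Standard preparation includes a correction fitted to another family of compounds. Any such calibration predicts that newcomers will behave like that family. Gene delivery doses set on ordinary cells, for instance, overpromise on cells lacking the vector's best receptor.

Here the correction is the scaling of hydroxyl oxygen quadrupoles to 0.6–0.7, devised for small alcohols. In glucose it weakens hydrogen bonding enough to leave the free energy 4–6 kcal/mol less negative than the commonly quoted, though uncertain, value. The implicit model would inherit that deficit.

I would therefore retain full oxygen quadrupoles, leave hydrogens unscaled, and compare the final file with the raw multipoles to catch automatic scaling. I would weight the results 36% α and 64% β, accepting poorer diffusion at high concentration because this target is dilute.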